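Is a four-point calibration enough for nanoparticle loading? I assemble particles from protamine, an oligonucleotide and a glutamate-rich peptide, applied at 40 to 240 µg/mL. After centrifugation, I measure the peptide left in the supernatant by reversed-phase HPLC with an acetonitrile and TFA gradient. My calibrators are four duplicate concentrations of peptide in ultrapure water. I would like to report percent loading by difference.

Your calibrators contain no protamine, whereas your supernatants contain leftovers. When protamine is scarce, an acidic peptide may partly stay in the instrument and emerge one injection later, even after 98% acetonitrile. That can flatten the curve and understate loading.

Four points will do, but give both calibrators and separated supernatants 75 µg/mL added protamine, diluting all equally. Check for cloudiness and coelution. Support for that level is limited, so inject your top calibrator with and without protamine, each followed by a protamine-only blank. If peptide still follows the spiked one, add more.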